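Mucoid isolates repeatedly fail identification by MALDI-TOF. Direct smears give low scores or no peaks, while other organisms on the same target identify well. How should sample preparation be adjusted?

Remove the capsular material and use less sample, because excess polysaccharide interferes with matrix crystallisation and protein ionisation. I'd work through these steps, stopping when you get a good score.

1. Using a fresh overnight culture, wipe away the surface slime with a swab and pick from the growth beneath. Smear very thinly, then drag the same pick across a second spot for a lighter film.
2. Overlay with 1 µL of 70% formic acid, let it dry, and add 1 µL of HCCA matrix. This is often enough.
3. If that fails, suspend a 1 µL loopful in 1 mL of sterile water, vortex, and spin at about 13,000 g for two minutes. Remove the supernatant and slime, washing again if it is still viscous. Spin longer if the pellet is loose.
4. Resuspend in 300 µL of water, add 900 µL of ethanol, and spin again. Remove all the liquid and air dry, since residual ethanol weakens extraction.
5. Mix the pellet with 20 µL of 70% formic acid, then 20 µL of acetonitrile. Spin, spot 1 µL of supernatant, dry, and add matrix.

For persistent failures, subculture on blood agar and test young growth, which is often less mucoid than on MacConkey. Good peaks without a match suggest a library gap, so use biochemical identification or sequencing.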